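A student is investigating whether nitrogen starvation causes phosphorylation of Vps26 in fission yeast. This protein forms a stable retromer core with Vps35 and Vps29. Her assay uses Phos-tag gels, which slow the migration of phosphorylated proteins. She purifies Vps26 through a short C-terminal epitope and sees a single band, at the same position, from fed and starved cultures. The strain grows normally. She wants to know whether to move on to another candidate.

**1. What remains unresolved?**

She has not examined native Vps26. An added terminal sequence can suppress a modification while leaving cells healthy, and a mobility assay would then miss it just as an antibody would.

**2. How should she repeat the measurement?**

Above all, she should leave Vps26 untagged and purify the intact complex through tagged Vps35, checking that recovery is good and the bait runs elsewhere. She should run each eluate on ordinary and Phos-tag gels, identify the Vps26 bands by mass spectrometry, and confirm that phosphatase collapses any shift. She can then compare cultures as shifted Vps26 divided by total Vps26. Running her original fusion alongside tests whether it reports faithfully.

**3. Is the epitope certainly responsible?**

No. The warning derives from unquantified acetylation blots of budding yeast Shs1, whose signal is greatly weakened by C-terminal GFP and apparently by triple HA. Extending it to phosphorylation is a precaution. The tag on Vps35 could matter too, which she can check by purifying with an antibody against native Vps26.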